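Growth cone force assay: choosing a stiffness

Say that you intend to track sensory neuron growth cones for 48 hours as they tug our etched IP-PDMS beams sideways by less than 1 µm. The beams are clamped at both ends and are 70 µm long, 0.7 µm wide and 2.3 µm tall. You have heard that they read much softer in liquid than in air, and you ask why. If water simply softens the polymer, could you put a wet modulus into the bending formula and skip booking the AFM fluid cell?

The cause of the roughly sixfold drop is unsettled. Immersion may relax tension left by printing shrinkage, water may soften the polymer, or surface forces may raise dry readings. Book the fluid cell in any case. Models using the dry modulus already fall about three- to eightfold below the wet stiffness, and a lower modulus would widen that gap.

1. Print beams at the chip edge and process them with the culture chips, so that they represent your sensors.
2. Mount them at 90° in medium, because the probe must push along the growth cones' line of pull.
3. Use a calibrated tipless cantilever with k_c around 0.005 N/m, so that both probe and beam bend measurably.
4. Ramp slowly to 1.2–2 nN on rigid substrate and at midspan. The ratio S of rigid slope to beam slope separates the two springs, giving k = k_c/[(S − 1)cos²θ] for cantilever tilt θ.
5. Repeat at 37°C over 48 hours to match the recording. Expect little drift.
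6. Convert midspan growth cone deflections δ with F = kδ, using this immersed stiffness.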